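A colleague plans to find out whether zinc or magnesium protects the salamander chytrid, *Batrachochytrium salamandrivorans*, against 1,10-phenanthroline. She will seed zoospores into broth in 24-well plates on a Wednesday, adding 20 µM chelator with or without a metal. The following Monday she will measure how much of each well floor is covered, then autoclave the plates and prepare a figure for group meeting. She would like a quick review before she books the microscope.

Coverage measured while a chelator is still present can miss a metal's benefit entirely. In this species, neither zinc nor magnesium gives detectable rescue over five days in broth with 20 µM phenanthroline. After four further days in plain medium, however, cultures that had either metal partly recover and outgrow those that had chelator alone. She would be autoclaving her plates before they could answer her question.

I recommend these revisions.

1. Include solvent-only, metal-only, chelator-only and combined wells, repeated across independent harvests. Add 100 µM ZnCl₂ or 20 mM MgCl₂ at seeding. More zinc precipitates or impairs growth.
2. Bracket the chelator at 4, 20 and 100 µM. Expect a gap only at 20 µM, since cultures recover unaided from 4 µM and show no recovery by day 9 from 100 µM, even with metal.
3. Image on Monday, day 5, then change every well identically to 1 mL of plain medium, including those with no growth. This is the revision that matters most. Image again to check that the spores remain.
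4. Image on Friday, day 9, with the same settings. Confirm that new coverage consists of developing sporangia rather than precipitate.
5. Compare combined with chelator-only wells on each day. A beta mixed model accounting for harvest, with correction for multiple comparisons, is suitable.

The effect is known from one strain, so her plates will have to show whether hers shares it. Her figure should also leave the cause open, because the metal may keep arrested spores alive or only hasten regrowth.

She should book both days. If combined wells lead only on Friday, she should report improved recovery and retain that phase. Equal regrowth calls for more chelator, and no regrowth calls for less. If a gap still fails to appear, she should report no detectable benefit under those conditions.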